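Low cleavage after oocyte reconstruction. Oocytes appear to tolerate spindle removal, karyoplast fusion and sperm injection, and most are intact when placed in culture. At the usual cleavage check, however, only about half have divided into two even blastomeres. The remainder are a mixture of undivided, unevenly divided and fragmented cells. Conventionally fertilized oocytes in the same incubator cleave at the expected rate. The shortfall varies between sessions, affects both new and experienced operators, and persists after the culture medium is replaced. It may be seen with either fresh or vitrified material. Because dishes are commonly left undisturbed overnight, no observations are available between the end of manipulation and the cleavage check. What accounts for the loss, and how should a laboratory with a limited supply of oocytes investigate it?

The likeliest cause is abnormal fertilization or activation going unseen overnight. Undivided eggs suggest failed activation, while uneven division and fragmentation suggest spindle damage, chromosome loss or oocyte ageing.

Check the next batch before injection and at the pronuclear stage (six to eight hours in mice, 16 to 18 in humans), then culture individually. This costs no extra oocytes.

Premature polar body extrusion suggests transfer has restarted meiosis and calls for gentler fusion and shorter waits. In mice, try injecting the intact recipient first, then exchanging spindles immediately. This may not help in every laboratory, so compare both orders. Absent pronuclei call for reviewing injection, then trying assisted activation. Three suggest polar body retention, so wash out cytochalasin thoroughly. One suggests spindle loss or parthenogenesis. Two followed by poor cleavage suggest damage, so check stage temperature and shorten handling.

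Stain failures for DNA and tubulin. If the cause remains unclear, compare small injection-only and self-reconstructed groups.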